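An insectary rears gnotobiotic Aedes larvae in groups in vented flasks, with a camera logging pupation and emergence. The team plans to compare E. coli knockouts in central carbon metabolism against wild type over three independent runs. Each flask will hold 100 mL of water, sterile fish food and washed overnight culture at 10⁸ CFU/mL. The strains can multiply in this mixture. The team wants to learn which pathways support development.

**What could the camera miss under this plan?**

It could miss even a large defect. In flasks as in wells, larvae digest the added cells, whose nutrients from rich medium probably replace what the mutant fails to provide. Normal emergence at 10⁸ CFU/mL therefore cannot show that a pathway is dispensable.

**How should the flasks be started?**

Start every strain near 10³ CFU/mL, so that its biomass comes from the fish food. The volume needed is target density times final volume divided by stock density, which gives 1 mL of a 10⁵ CFU/mL suspension per 100 mL. Keep some flasks at 10⁸ to test rescue. Support for this dose is limited and comes from individual wells, so first check that wild type gives reliable development in flasks.

**How can poor bacterial growth be told from poor metabolic support?**

Plate water over time and washed larvae, including fourth instars. Compare adulthood using a binomial mixed model with run and flask as random effects. A deficit with normal counts merits complementation, while one with low counts needs retesting at intermediate doses.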